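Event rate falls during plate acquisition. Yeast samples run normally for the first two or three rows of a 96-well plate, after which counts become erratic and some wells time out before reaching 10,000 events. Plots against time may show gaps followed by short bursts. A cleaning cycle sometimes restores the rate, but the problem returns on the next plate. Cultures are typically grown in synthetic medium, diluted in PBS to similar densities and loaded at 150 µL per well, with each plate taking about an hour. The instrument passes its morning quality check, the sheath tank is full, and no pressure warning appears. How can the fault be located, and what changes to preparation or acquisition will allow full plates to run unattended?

The likeliest cause is yeast settling and clumping during the run, so the probe draws either depleted liquid or aggregates that briefly block it. To locate the fault, fill a plate from one suspension, pause when counts fall, resuspend the remaining wells and resume without cleaning.

1. If mixing restores the rate, settling is responsible. Program three mixes of about 75 µL before each well, plus shaking every row if available.
2. If a fresh tube of beads also runs erratically, suspect a partial clog. Clean the probe, briefly sonicate samples, dilute in filtered PBS with 2 mM EDTA, and add a wash after each row. Pass persistent clumps through 40 µm mesh.
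3. If priming alone restores flow, suspect air. Check probe height, and keep mixing and sampling volumes low enough to leave the tip submerged.

For unattended runs, aim for 1 to 3 million cells per mL, which gives 10,000 events within about ten seconds at 1 µL per second, and set a volume limit so wells cannot run dry. Validate with a full plate, checking the time plots.

If a well-mixed bead plate also fails after three rows, have the loader tubing, seals and sheath filter inspected, since morning quality checks may bypass the loader. Meanwhile, run two rows at a time.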